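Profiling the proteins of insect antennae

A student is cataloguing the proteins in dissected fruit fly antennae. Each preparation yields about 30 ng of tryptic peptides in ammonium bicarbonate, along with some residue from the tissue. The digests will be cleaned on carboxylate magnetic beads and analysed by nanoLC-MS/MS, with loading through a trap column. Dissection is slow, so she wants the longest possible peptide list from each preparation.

Bead clean-up, known as SP2, loses some of a nanogram sample, probably by adsorption to surfaces. Adding 0.01–0.1% mixed-length polyethylene glycol (PEG) beforehand can more than repay this loss when a trap column is used. Although PEG is usually regarded as a contaminant, here it serves as a carrier, especially for hydrophobic peptides.

SDS may seem the more natural carrier, but the concentration that SP2 can handle falls with peptide input. A 250 ng sample tolerates 5%. A 10 ng sample tolerates only about 0.1%, and 1% costs roughly three quarters of its identifications.

Proceed as follows.

1. Make a 2% aqueous stock from equal parts of PEG 200, 400, 600, 3000, 4000 and 8000.
2. Add 0.75 µL to 14.25 µL of digest to give 0.1% PEG.
3. Add 6 µL of washed carboxylate beads at 50 µg/µL, with hydrophilic and hydrophobic types mixed 1:1.
4. Bring to 95% acetonitrile by adding 399 µL. Pipette to mix, stand for 5 minutes, magnetize for 2 minutes and discard the liquid.
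5. Wash twice by resuspension in 500 µL of acetonitrile.
6. Elute twice with 54 µL of 2% acetonitrile. Spin the pooled eluates at 20,000 × g for 10 minutes and retain the supernatant.
7. Concentrate and acidify, including 0.001% PEG 20,000 in the injection vial.

Support for this procedure is limited to plant digests from one laboratory, so verify it on insect material. Run 0, 0.01 and 0.1% PEG in triplicate beside unprocessed clean digest, and adopt the lowest level that gives the full benefit. Plot peak widths and log2 intensity ratios against retention time, watching for late losses that suggest poor hydrophobic recovery. Avoid raising PEG to 1%, which can reduce identifications. Its value without a trap and its long-term effects on instruments remain unknown.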